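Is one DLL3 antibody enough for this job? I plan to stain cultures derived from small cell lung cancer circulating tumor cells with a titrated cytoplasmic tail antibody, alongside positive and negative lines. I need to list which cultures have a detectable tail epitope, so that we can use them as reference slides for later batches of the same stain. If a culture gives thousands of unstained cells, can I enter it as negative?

Yes, provided the controls work. An extracellular antibody becomes important when someone takes a negative tail stain to mean that tarlatamab has nothing to bind. The drug attaches outside the cell, and tumors can respond despite plentiful tail-negative circulating cells.

Your reference slides concern only whether the tail epitope is detectable, which is exactly what this antibody measures. Nothing in that use depends on drug binding.

Process the cultures and controls together, set the background from the negative line, and enter unstained cultures as "cytoplasmic epitope not detected". Go ahead with the single antibody.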